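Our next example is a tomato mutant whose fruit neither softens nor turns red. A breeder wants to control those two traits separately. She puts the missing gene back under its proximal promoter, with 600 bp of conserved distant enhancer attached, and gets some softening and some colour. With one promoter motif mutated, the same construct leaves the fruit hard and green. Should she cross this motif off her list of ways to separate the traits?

Crossing it off now could discard exactly the motif she wants. An enhancer cut down to its core may work so marginally that losing a softening input takes colour down too. She should make intact and mutated constructs with several kilobases of native enhancer region, then score the fraction of lines rescued for each trait. The fragment to trust is the one whose intact version best matches wild type for both. If its mutated version gives firm red fruit, the short enhancer exaggerated the motif's role. Only that comparison can tell her whether this gene behaves so.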